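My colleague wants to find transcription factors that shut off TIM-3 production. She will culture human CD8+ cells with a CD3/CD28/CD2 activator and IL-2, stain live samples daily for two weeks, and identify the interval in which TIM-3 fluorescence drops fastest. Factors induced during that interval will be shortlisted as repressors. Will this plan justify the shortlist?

No, because fading surface staining does not establish that production has shut off. In such cultures, surface TIM-3 falls over days 4 to 14 while mRNA per 18S and total protein per actin rise, and late cells hold proportionally more inside. She could be seeking repressors while expression is increasing.

She should first pair each stain with an immunoblot of equal cell numbers, reporting surface signal, total per cell and total per actin separately. Since her claim concerns transcription, she should also measure TIM-3 mRNA, and choose an interval only if that declines.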